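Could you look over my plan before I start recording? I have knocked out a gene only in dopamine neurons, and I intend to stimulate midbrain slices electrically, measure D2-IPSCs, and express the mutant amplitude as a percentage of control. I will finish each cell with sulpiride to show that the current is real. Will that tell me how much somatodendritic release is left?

It will probably give too high a figure. Norepinephrine fibers survive your knockout, respond to the electrode and activate D2 receptors, so sulpiride blocks their signal too. They can generate around half the mutant current despite being a small share of the control current.

After a baseline, quiet them in both genotypes with the α2 agonist UK14,304 (1 µM, about eight minutes). Then check that idazoxan (1 µM) brings the response back, to exclude rundown. Calculate your percentage from the amplitudes measured during UK14,304, and show the uncorrected one next to it.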